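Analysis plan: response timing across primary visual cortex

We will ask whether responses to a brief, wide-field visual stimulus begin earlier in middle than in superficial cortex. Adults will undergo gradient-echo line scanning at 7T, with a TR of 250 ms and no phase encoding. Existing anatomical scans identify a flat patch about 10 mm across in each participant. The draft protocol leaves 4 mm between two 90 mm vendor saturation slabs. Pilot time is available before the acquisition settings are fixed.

We will establish the real line width before estimating any onset times. Slab transition width grows roughly as thickness divided by time-bandwidth product, so our slabs will leave signal inside their displayed borders, all of which enters the depth profile. A +4 mm gap gives around 7–9 mm on some systems, whereas others require overlap to become that narrow. The reasons are unsettled, so we will calibrate locally.

1. We will position the slab centres at ±(90 + G)/2 mm, where G is the signed gap and negative values denote overlap.
2. We will collect an unsaturated reference and a series of saturated images, all phase-encoded and with functional timing. G will start at +6 mm and fall in 2 mm steps. We will go below zero only while enough centre signal remains, since even a positive gap can cost about a third of it.
3. At each setting, we will average ten cross-line profiles and measure the full width at half maximum (FWHM). Retention will be centre signal divided by reference centre signal.
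4. We will calculate leakage as outside signal divided by total signal, using both the FWHM and the intended 4 mm as boundaries. The FWHM boundary alone flatters a broad line.
5. We will fix the narrowest setting that retains adequate temporal SNR in a short line scan. We expect 6–9 mm, which is acceptable only where activation is broad and the cortex stays flat across that width.
6. If that condition fails, we will program four Shinnar–Le Roux bands to approach 4 mm. The inner pair will be 3 mm apart (15 mm thick, time-bandwidth product 19, 7.8 ms, 110°). The outer pair (120 mm, product 2.7, 3.8 ms, 120°) will have their soft edges away from the line. We will use root flipping to reduce peak RF power and keep TR at 250 ms to accommodate SAR.
7. Every session will include a saturated, phase-encoded check of width, centring and residual fat.

Onset times will be reported alongside the measured width.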